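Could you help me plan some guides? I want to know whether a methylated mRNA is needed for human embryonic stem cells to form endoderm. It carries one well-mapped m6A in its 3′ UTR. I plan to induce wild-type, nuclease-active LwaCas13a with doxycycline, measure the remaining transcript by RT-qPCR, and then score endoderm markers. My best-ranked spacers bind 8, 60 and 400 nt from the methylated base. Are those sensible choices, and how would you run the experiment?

Most people would start with the spacers that rank best for accessibility and specificity, and that is the right choice here.

Distance from an m6A matters when you are trying to remove the methyl group with inactive Cas13a joined by a short linker to the isolated ALKBH5 catalytic domain. With that editor, in human embryonic stem cells, guides covering the adenosine can work where neighbouring guides fail. Your Cas13a, however, is an active nuclease. Its job is to cut the transcript, and there is no tethered demethylase that has to act on a particular base.

I would proceed as follows.

1. Check that each spacer matches the isoforms your cells express and lies in a region predicted to be accessible.
2. Search the transcriptome for close matches, and replace any spacer likely to bind another RNA.
3. Clone the three guides separately, along with a non-targeting guide. Independent guides help you distinguish loss of your target from an effect peculiar to one spacer.
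4. Induce Cas13a in replicate cultures, keeping uninduced cultures alongside them. Two days is a reasonable first sampling time.
5. Measure the transcript by RT-qPCR, normalised to stable reference genes. Check the protein too if you have a good antibody, since it may outlast its mRNA.
6. Look at viability and growth, because unhealthy cells can differentiate poorly whatever the target.
7. Take the two guides with the strongest knockdown into differentiation. Confirm that the transcript stays low, and compare endoderm markers with those of induced cells carrying the non-targeting guide.

If both guides impair differentiation in otherwise healthy cells, that supports a requirement for the transcript. It will not tell you what the methyl group does, but that is a separate question. Order the three spacers you have, and choose among them by measured knockdown.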